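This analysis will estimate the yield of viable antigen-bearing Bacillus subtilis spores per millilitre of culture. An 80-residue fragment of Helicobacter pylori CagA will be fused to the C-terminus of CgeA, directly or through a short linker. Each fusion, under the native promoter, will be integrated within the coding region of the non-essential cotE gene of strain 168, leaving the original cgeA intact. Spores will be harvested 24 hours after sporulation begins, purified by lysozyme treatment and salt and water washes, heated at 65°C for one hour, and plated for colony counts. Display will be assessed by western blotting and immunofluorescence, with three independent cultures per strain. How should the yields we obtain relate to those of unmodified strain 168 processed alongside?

At first sight, yields should be close to those of strain 168. The insert is small, native CgeA remains, and cotE is not needed for growth or for forming a heat-resistant spore.

The foreign peptide could conceivably disturb the coat, but CgeA lies in the outermost crust, and resistance depends mainly on the layers beneath it. An 80-residue addition alongside native CgeA is unlikely to cost much viability. The integration site matters far more. CotE is the morphogenetic protein that directs assembly of the outer coat, on which the crust also depends. Inserting into its coding region should give spores that lack a proper outer coat and are sensitive to lysozyme. Our purification uses lysozyme precisely because intact coats exclude it. In these strains it can reach and digest the cortex, killing spores or leaving them unable to survive the hour at 65°C.

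We therefore expect both fusion strains to yield substantially fewer colonies than 168, with the size of the loss depending on lysozyme dose and exposure. The linker will not rescue this, and processing wild type alongside will not correct for it, because wild-type spores resist the treatment. Surviving spores will probably also display little fusion, since the layer that should carry it cannot assemble properly. Low counts could not be read as poor sporulation or as harm from the CagA fragment.

The fusions should instead be integrated at a neutral locus such as amyE, leaving cotE intact. If the cotE strains already exist, comparing heat-resistant counts before and after lysozyme, alongside an insertion-only control, will show where the loss occurs. Omitting lysozyme would recover viable spores but would not restore the crust, so the strains need rebuilding before we can expect antigen-bearing spores at yields near wild type.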